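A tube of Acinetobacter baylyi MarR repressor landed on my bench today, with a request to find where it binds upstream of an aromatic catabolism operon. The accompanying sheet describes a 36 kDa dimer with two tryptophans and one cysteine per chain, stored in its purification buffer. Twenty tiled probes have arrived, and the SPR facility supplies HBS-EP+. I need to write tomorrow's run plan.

That lone cysteine decides my buffer. Even if it cannot reach its counterpart within the dimer, it may reach one on another dimer. The resulting multimers could give heavy signals across all twenty probes and conceal the operator. The facility's buffer won't prevent that, and any TCEP left from purification will be diluted too far to trust.

From the first injection, then, I'll run and dilute in 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% Tween 20, with 1 mM DTT added that morning.

I'll use 10, 100 and 1,000 nM protein, with an unrelated probe as a control. The top concentration matters because occupancy is C/(C + KD), and a site with a KD of several hundred nanomolar would be almost empty at the lowest.

I don't know that this repressor will misbehave, as the frequency of the problem is unknown, and some relatives let go of DNA when oxidized. An untreated sample run afterward without DTT will help me tell. If the whole set lights up, I'll verify reduction before touching concentration, salt or competitor.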